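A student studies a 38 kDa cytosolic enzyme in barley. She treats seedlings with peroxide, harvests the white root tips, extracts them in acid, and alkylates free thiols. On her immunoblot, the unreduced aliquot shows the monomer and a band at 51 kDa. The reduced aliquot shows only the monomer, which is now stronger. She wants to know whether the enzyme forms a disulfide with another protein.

Question 1. When is a band of this size, seen only without reductant, suspected to be a particular background protein, and does that apply here?

Answer. The concern arises in green tissue, where the very abundant Rubisco large subunit runs at 50–55 kDa and can give extra nonspecific signal when unreduced. White root tips contain essentially no Rubisco, so that explanation does not apply.

Question 2. How should she read the blot?

Answer. She should take the usual reading, which is that the band is a candidate disulfide-linked form of the enzyme. Reduction removes it and strengthens the monomer, as expected if the enzyme is being released. Acid extraction and alkylation make it less likely that the bond formed during handling. The mass difference suggests a partner of roughly 13 kDa, although unreduced proteins can migrate anomalously.

Question 3. What should she do next?

Answer. She should proceed with ordinary identification. She can immunoprecipitate the enzyme without reductant, excise the upper band, and use mass spectrometry to confirm the enzyme and find candidate partners. Rubisco depletion would add nothing.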